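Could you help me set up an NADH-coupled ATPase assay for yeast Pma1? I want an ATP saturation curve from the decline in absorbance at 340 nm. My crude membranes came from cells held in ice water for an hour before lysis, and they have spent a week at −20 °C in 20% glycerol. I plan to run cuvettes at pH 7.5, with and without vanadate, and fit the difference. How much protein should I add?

Make new membranes before choosing a protein load. An hour without glucose costs roughly 80% of Pma1 activity, and frozen storage costs about half, even with glycerol. Together they can leave nothing measurable. Other ATPases also make ADP and respond to vanadate, so you could fit a convincing curve to the wrong enzyme.

Harvest directly from glucose medium and assay that day. At each ATP concentration, run replicate cuvettes with no inhibitor, 400 µM vanadate and 40 µM oligomycin. Convert the slopes to rates, counting one NADH per ATP, and calculate:

Pma1 = (total − rate with vanadate) − (total − rate with oligomycin).

This subtraction fails if your strain carries an oligomycin-resistant transporter. Choose a load at which rate is proportional to protein, and add ADP to check that the coupling enzymes keep up with either inhibitor present.

The loss estimates come from one strain lineage, so compare fresh and thawed portions before relying on storage. If your old stock gives a corrected rate within replicate scatter, record its Pma1 activity as undetectable.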